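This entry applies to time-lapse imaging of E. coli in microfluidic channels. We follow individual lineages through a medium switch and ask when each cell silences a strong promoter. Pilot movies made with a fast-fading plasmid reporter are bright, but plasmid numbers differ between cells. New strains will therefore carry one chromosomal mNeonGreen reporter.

People usually reuse the plasmid's degradation tag, but at single copy even the intermediate AAV tag can make cells invisible.

1. Begin with the slower ASV tag, because mNeonGreen responds unusually strongly to tagging and should still halve in roughly an hour.
2. Image it beside nonfluorescent cells and an untagged strain made at the same locus, to distinguish excessive degradation from weak expression.
3. Stop translation and time the halving of the tagged-to-untagged ratio in your device, because findings vary between labs and this choice may not suit every strain.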